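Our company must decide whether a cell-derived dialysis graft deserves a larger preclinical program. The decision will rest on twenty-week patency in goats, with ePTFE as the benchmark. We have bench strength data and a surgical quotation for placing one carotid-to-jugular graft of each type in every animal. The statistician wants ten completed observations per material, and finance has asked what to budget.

An observation at twenty weeks requires a living goat, which requires adequate venous drainage of its head. Either graft type can narrow its jugular in about a month. With both sides grafted, brain edema can therefore remove the goat and both observations together.

If a fraction p is lost, N goats yield N(1 − p) pairs, so N = 10/(1 − p). Tentatively taking one third gives fifteen. Yet extra goats neither protect any brain nor remove bias, since losses select for severe stenosis. Patency must also be calculated over every graft implanted.

It is better to keep one jugular untouched. Budget twenty singly grafted goats plus ordinary attrition, randomize material and side, and have the statistician recheck power without pairing. Include weekly imaging of both veins, with prompt veterinary attention for bilateral narrowing regardless of flow, and emergency care for neurological signs.

Experience elsewhere is mixed, and p is poorly known. If pairing is unavoidable, check it in a small initial cohort followed beyond four weeks under agreed neurological humane endpoints.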